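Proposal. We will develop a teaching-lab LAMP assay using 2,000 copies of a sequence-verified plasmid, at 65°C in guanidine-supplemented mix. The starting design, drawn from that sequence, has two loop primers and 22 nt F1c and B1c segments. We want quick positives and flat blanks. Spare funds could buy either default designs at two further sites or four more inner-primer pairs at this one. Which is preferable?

Review. Primer mismatch, one reason for trying several sites, is no concern with a verified template.

However, changing sites leaves a shared default untested: self-folding segments are sized as though they bound a separate molecule. Because their partners are held nearby, they probably need less length, and the remainder may promote primer-derived products. Every default F1c and B1c would have this weakness, so you could pay for three mediocre assays and conclude that the insert is difficult.

I favour the extra inner primers, provided that they form a length series. Shortening both stems to 12-17 nt often improves speed or background, with an optimum peculiar to each set. Trim from the 5′ ends to approximately 17, 15-16, 14 and 12 nt, for stem Tm values near 57, 52, 47 and 40°C. Hold everything else constant, run replicate positives and blanks for 90 minutes, and adopt the fastest pair among those with the quietest blanks.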